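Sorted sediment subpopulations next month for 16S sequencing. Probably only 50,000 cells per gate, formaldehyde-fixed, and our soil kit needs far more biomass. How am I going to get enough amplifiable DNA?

Skip the soil kit, lyse the cells in a small volume, and amplify from that. Your 50,000 cells should hold roughly 100 to 250 pg of DNA, which is enough for 16S PCR. The main obstacles are handling losses, crosslinks and contaminating DNA.

- Sort into low-binding tubes using clean, filtered sheath fluid. Expect roughly 50 to 200 µL, depending on the nozzle. Spin at about 20,000 g for 20 minutes, marking the tube's orientation and leaving 10 µL over the invisible pellet.
- Add 20 to 30 µL of 10 mM Tris at pH 8 with 0.1 mM EDTA, 0.5% Tween 20 and 0.2 mg/mL proteinase K. Incubate at 56 °C overnight to digest protein and help reverse crosslinks, then inactivate at 95 °C for ten minutes. A prior 30-minute lysozyme step at 37 °C helps with Gram-positives.
- Amplify a short region such as V4, since fixation damages DNA. Use 2 to 5 µL of lysate per 25 µL reaction with BSA, run 30 to 35 cycles, and pool triplicates.
- Sequence sheath fluid, lysis blanks and PCR blanks too, because reagent contaminants matter at this input. A similarly fixed mock community will reveal lysis bias.

Use this month to rehearse on spare sediment, sorting 5,000 and 50,000 cells. If you get no product, dilute the lysate tenfold and separately spike a reaction with known DNA. Rescue by dilution or a failed spike means inhibition, which magnetic bead cleanup should fix. If only the spike amplifies, suspect cell loss, poor lysis or overfixation.

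Heating in 5 to 10% Chelex is a cheap alternative for lightly fixed cells, while a low-input FFPE kit suits heavily fixed ones. Avoid whole-genome amplification because it distorts proportions.

If you haven't fixed the samples yet, keep it to 1 to 2% formaldehyde for about 30 minutes, wash promptly, and freeze some unfixed sediment for comparison.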